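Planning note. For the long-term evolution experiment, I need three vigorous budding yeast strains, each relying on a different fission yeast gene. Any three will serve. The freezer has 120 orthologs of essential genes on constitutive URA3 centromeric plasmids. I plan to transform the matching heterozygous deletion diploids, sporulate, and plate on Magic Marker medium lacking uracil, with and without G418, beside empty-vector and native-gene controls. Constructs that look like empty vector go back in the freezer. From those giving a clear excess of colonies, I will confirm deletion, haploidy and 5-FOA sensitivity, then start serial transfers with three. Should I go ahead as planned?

A colony on the G418 plate tells me that a cell passed the haploid selection, carries the deletion marker and makes uracil. That could be a rescued haploid, but it could also be an escaped diploid or a disomic spore that retains the native gene. The empty vector shows how often those arise, and I am pursuing only clear excesses over it. Confirming the deletion and haploidy then addresses the impostors directly, and any strain living on a native copy should lose the plasmid and grow on 5-FOA. The same test rejects a bypass suppressor that makes the ortholog unnecessary.

An empty-looking plate is less informative. The ortholog might be unable to substitute, but constitutive expression could also be toxic, the clone faulty or sporulation poor. The plates without G418 and the native-gene controls separate some of these. I would have to resolve the rest if I were claiming that particular genes cannot be replaced, but I am only putting them back in the freezer. Missed positives cost me nothing as long as three remain.

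I need a success rate of just 2.5%. From memory, a large minority of tested human orthologs can replace essential budding yeast genes, and I would expect fission yeast to do at least comparably. Even a pessimistic 10% gives twelve candidates.

Colony number does not measure vigor, but I will see colony size and growth during restreaking, and should have enough candidates to pass over the sickly ones. Plasmid loss during transfers cannot take over, since cells that lose an essential gene stop dividing. Changes in copy number or expression may well evolve, but those are adaptations in strains that still depend on the foreign gene.

I see little risk of either starting with a false complementer or falling short of three, so I will go ahead as planned.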